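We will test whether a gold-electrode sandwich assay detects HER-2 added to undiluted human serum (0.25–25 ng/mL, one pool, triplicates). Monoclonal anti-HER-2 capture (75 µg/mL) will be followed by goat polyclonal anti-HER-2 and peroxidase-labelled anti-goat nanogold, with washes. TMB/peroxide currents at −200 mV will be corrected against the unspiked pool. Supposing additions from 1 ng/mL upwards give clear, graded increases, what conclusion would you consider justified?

The current comes from reduction of TMB oxidised by peroxidase retained at the electrode. It therefore reports bound label, whether held by a HER-2 sandwich or by something else. The question is whether anything other than HER-2 would increase with the additions.

One candidate is the related receptor HER-1, which circulates at comparable concentrations. To give a specific signal it would have to bind both the monoclonal capture antibody and the detector. Even if it did, every aliquot comes from one pool and contains the same amount, so its contribution would be present in the unspiked sample and subtracted. The same holds for heterophilic antibodies bridging the reagents, or for anti-goat conjugate binding adsorbed human IgG. These could raise the background or compress the response, but could not produce a graded rise. If the assay did not recognise the added HER-2, corrected currents would scatter around zero at every level.

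A more relevant consideration is that normal serum already contains shed HER-2 extracellular domain, roughly 5–15 ng/mL depending on the assay. The unspiked pool is therefore not a true zero, and a 1 ng/mL addition is an increment on that baseline. Subtraction leaves the evidence for detection intact, but the lowest resolved addition is not an absolute detection limit. Endogenous HER-2 and its associated background noise may also help explain why smaller additions are not resolved.

The justified conclusion is that the assay detects HER-2 added to this undiluted human serum pool, with a concentration-dependent response from 1 to 25 ng/mL added, and with 1 ng/mL the lowest tested addition clearly distinguished from the unspiked pool. That meets the stated aim. Accuracy for native HER-2, selectivity against HER-1 when its level varies, and performance across individual sera are separate questions for later validation.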